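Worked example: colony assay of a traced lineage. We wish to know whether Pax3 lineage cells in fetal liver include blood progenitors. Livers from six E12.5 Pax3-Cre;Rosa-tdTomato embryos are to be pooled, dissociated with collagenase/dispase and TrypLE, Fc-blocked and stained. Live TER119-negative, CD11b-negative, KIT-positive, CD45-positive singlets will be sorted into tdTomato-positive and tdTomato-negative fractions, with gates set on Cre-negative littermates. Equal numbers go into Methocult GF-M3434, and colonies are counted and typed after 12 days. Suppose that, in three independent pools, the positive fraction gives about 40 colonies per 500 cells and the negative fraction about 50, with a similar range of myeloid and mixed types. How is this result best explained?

The positive fraction forms colonies at 8% and the negative fraction at 10%, so any artefact must account for nearly equal activity in the two.

One candidate is contamination of the positive fraction by unlabelled progenitors. If those form colonies at 10%, producing 40 colonies would require about 400 of the 500 sorted cells to be contaminants. A singlet sort on a bright reporter would ordinarily carry a few percent, and even 10% contamination would supply only about five colonies. Unlabelled cells carrying fluorescent debris are similarly unlikely to make up most of the fraction, since they would usually be dim and the main phagocytes are depleted by the CD11b gate. Red fluorescence throughout the colonies would readily confirm inherited labelling, because borrowed protein dilutes with division.

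A second question is what the label records. Cre marks any cell whose ancestors expressed it, however briefly, so tdTomato does not establish current Pax3 expression or distinguish between origins such as neural crest and paraxial mesoderm. Germline recombination would label essentially the whole embryo, which would be obvious at dissection. These points limit claims about origin without undermining the lineage comparison.

The best explanation is that the Pax3-Cre lineage in E12.5 liver includes genuine blood progenitors with myeloid and mixed potential, at a frequency within this sorted population broadly similar to that of unlabelled cells. The gap between 40 and 50 colonies is weak evidence of any functional difference. The lineage's overall contribution depends on the proportion of cells labelled, and stem cell activity would require transplantation to establish.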